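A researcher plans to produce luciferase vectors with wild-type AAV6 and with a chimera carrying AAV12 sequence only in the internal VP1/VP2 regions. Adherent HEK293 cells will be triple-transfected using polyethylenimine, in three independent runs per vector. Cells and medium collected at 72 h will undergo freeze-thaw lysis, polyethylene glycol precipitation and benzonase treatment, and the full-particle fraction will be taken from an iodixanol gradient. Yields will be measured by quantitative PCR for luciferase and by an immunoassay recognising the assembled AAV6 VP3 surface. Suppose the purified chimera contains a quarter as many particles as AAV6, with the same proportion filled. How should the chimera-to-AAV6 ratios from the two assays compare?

Let's imagine that we finish with a misleading pair of ratios, although the standards and all three runs looked fine, and work backwards to what could have caused it.

At the last step, the immunoassay could respond differently to the two capsids, which an AAV6 standard curve would never reveal. For that, the swap would have to alter the epitope. But the antibody recognises the assembled VP3 surface, which is AAV6 in both vectors, while the AAV12 sequence lies inside. Those internal regions can emerge during cell entry or heating, but should stay largely buried in a normally handled prep. A meaningful difference in binding is unlikely.

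One step earlier, the assays could disagree because they count different things. The qPCR counts luciferase genomes, while the immunoassay counts full and empty shells. We are told that the filled proportion is the same, however, so it cancels in the ratio. Unpackaged plasmid could inflate the smaller qPCR titre, but it would have to survive benzonase and the gradient in amounts approaching the packaged DNA, which is unlikely with effective digestion.

Further back, the transfection conditions or 72 h harvest might suit the chimera less well. Both vectors receive the same treatment, and collecting cells and medium together covers differences in release. More decisively, any such effect changes how many particles reach the final tube, and both assays measure that same tube. It could affect why the yield is lower, but cannot pull the two ratios apart.

So we expect both chimera-to-AAV6 ratios to be about 0.25, agreeing within assay error. A quarter as many particles gives a quarter of the capsid titre and, at equal filling, a quarter of the genome titre. We would report a fourfold lower purified yield under this protocol, with unchanged genomes per capsid.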